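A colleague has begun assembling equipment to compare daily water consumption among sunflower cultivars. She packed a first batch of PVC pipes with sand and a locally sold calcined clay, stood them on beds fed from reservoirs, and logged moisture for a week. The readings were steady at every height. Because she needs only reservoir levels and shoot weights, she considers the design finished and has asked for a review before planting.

Her readings show that water rises, but they cannot show that plants will thrive. Two changes matter most.

First, she should repack the pipes with polyethylene liners. Without them, soybean in such columns can be stunted and shallow-rooted, so they matter even when roots are never collected. That knowledge comes from one system and has no confirmed explanation. Sunflower may differ, which she can check by comparing shoot mass and rooting depth in replicated lined and bare pipes.

Second, she should grow sunflowers to maturity with this clay before committing to it. A mix that wicks well can still produce necrotic leaves or dead plants.

The full procedure is as follows.

1. Blend granitic sand and the tested clay 60:40 by volume.
2. Put 5 cm of gravel at the inlet of a capped pipe, 10 cm wide and 40–60 cm tall, and fill it with mix. Attach a sight tube and a reservoir-fed float valve.
3. Lay 36-µm nylon mesh on top and couple on a 50-cm rooting pipe.
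4. Line every rooting pipe, borders included, with open-bottomed polyethylene tubing. Fill and tap so the mix meets the mesh.
5. Hold the water table 2 cm below the mesh. Saturate from above and drain until moisture stabilizes, which takes about four days.
6. Sow, cover until emergence, and add 1 cm of gravel mulch.
7. Multiply the fall in reservoir level by the reservoir's cross-sectional area to obtain water use. Exclude about four days after any water table adjustment.
8. Confirm that moisture profiles remain steady and that water loss becomes negligible once shoots are cut.
9. Examine root depth in a few well-watered columns. If plants are stunted, check the liner and clay, then surface moisture. The top may hold only about 20% water by volume, in which case shorter pipes may help.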